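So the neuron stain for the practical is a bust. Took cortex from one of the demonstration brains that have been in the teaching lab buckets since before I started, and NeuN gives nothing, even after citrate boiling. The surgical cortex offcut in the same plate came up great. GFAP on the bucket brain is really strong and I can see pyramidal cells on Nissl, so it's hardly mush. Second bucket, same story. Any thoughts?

It's almost certainly the years in formalin, but a different NeuN antibody may rescue it. Your offcut only shows that yours works on briefly fixed tissue. GFAP can stay strong and Nissl readable long after NeuN goes blank.

Check which antibody you have. Abcam's rabbit monoclonal ab177487 can fail by five years in formalin, whereas their mouse monoclonal ab104224 can still stain at twenty, with some fading. This may not hold in every lab, so test both buckets before the class.

Give it one more plate, with ab104224 beside your current antibody and the surgical control. Wash sections overnight, then heat in tubes of pH 6 citrate in boiling water for 20 minutes. Use ab104224 at 1:5,000 for 18 hours at room temperature, followed by anti-mouse avidin-biotin or polymer detection and nickel-DAB.

In spare wells, try a fourfold stronger primary after Tris-EDTA at pH 9 for 20 to 30 minutes at about 95°C (80°C for longer if sections fray). Add HuC/D or a neurofilament antibody if you can borrow one, though neither is guaranteed in tissue this old.

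If the buckets stay blank, keep them for Nissl and GFAP. Run NeuN on the surgical cortex, if there's enough and its consent covers teaching, or on rodent brain fixed for about 24 hours. A blank bucket section beside a good NeuN would also make a nice lesson on false negatives.

Store spare sections of the good tissue in cryoprotectant at -20°C, and next year's class is covered too.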